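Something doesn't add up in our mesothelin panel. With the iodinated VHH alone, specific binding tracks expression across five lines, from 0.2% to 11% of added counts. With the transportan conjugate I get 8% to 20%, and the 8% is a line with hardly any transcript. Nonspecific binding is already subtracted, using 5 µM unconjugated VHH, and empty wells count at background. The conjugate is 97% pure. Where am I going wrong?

Your blank is the likeliest problem. Excess unconjugated VHH can also reduce a peptide conjugate's antigen-independent binding, perhaps by competing for the VHH's own nonspecific contacts, and subtraction counts that as specific. Empty wells and purity wouldn't reveal that. It varies with the peptide, so check it for transportan.

Run both tracers on your highest line and a negative line, ideally its knockout, with and without 5 µM VHH at matched cell numbers. Subtract the negative line's drop from the positive line's to estimate specific binding. If the blocked values disagree, titrate the blocker and treat the estimate as rough.

To trace the cause, compare with 5 µM irrelevant VHH in matched buffer, at 4 °C and 37 °C, and an iodinated irrelevant VHH carrying transportan. Both can miss contacts peculiar to your VHH.

Before calling your lowest line negative, check surface protein by flow, since transportan could trap tracer captured by very little antigen. A knockout settles it. Your 12-point spread resembles the parent's 11, so transportan may simply be adding background.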